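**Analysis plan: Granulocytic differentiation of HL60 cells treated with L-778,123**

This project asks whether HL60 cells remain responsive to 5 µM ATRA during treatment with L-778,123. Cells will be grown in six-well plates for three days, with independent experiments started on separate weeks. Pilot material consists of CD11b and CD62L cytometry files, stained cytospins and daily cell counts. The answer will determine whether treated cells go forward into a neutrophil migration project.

**Primary endpoint.** The decision will rest on Day 3 expression of ITGAM, ITGB2 and JAML, measured by RT-qPCR. Cytometry and cytospins cannot decide it, because sustained L-778,123 lowers surface markers and prevents lobulation in cells that are nevertheless differentiating. Their concordance would not establish a block. Burst activity is likewise impaired, and cell counts are uninformative because the compound alone arrests growth.

**Arms.** Each experiment will contain untreated, compound-only, ATRA/vehicle and ATRA/compound wells. Both ATRA arms will have duplicates that are washed free of both agents at 24 hours and continued in fresh medium. This exposure is sufficient at 5 µM. Should the ATRA dose be reduced, we will verify differentiation in the vehicle washout and, failing that, resupply ATRA to both washout arms.

**Quantification.** We will record viability and include one normally repressed gene and one normally unchanged gene. Reference stability will be checked across arms, since differentiation reduces ribosomal gene expression and RNA per cell. Calculations will use ΔCt = Ct(target) − Ct(reference), ΔΔCt = ΔCt(sample) − ΔCt(untreated), and fold change = 2^(−ΔΔCt).

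**Confirmation.** Surface markers and respiratory burst will be measured on Day 3 in continuous and washout arms. Both are expected to develop after washout. Nuclear shape will be reported separately, and persistent roundness will not count against differentiation.

**Decision rules.** We will conclude that the program proceeds if the panel clearly exceeds untreated and compound-only levels and follows the ATRA/vehicle pattern. We will declare a block only if transcript induction also fails in viable cells. Functional claims will require the washout results, which cannot by themselves exclude a reversible block.

**Limitations.** No threshold has been validated, so intermediate effects will be assessed against between-experiment variation. Support for this approach is confined to this inhibitor in HL60 cells, and any trafficking defect will be described as an inference.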